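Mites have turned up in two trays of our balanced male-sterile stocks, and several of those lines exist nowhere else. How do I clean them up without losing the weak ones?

Quarantine both trays and rescue the lines by repeatedly transferring adults, keeping every original until its replacement is breeding.

- For vigorous lines, move mite-free adults to fresh food every two days, three or four times, and keep the last vials.
- For weak lines, inspect adults individually, brush off mites and set up duplicates on lightly yeasted food. Include balancer-carrying males, since homozygotes are sterile.
- If adults are scarce, rinse and brush pupae, then let them eclose in clean vials. For a failing line, cross heterozygous survivors to clean balancer flies.

Use tight, dense plugs, wipe surfaces with 70% ethanol and freeze waste. Avoid acaricides on weak lines. Check these and neighbouring trays weekly, ending quarantine after two clean generations, and then keep backups of the unique lines in another room.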